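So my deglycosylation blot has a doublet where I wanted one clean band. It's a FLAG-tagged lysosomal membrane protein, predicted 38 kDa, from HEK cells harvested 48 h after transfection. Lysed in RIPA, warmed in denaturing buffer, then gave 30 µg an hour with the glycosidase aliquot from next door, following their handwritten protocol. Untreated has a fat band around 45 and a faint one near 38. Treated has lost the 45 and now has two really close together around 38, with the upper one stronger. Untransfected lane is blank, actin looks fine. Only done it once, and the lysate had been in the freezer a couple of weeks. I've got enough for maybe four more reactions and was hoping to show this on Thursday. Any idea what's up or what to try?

First ask next door which enzyme it is and how old. If it's Endo H, your digest may well be complete. Endo H leaves one GlcNAc at each site, which can visibly slow a protein this size. Your strong upper band would then be the former 45 kDa form, running just above the faint, probably unglycosylated band already in the untreated lane. It could also carry a resistant, Golgi-processed glycan. Either way, use PNGase F, which removes the whole glycan, on undigested lysate, since it cleaves single GlcNAc stubs poorly.

If it was PNGase F, my best bet is incomplete digestion, with the upper band retaining one glycan. Check that their protocol adds NP-40 after denaturation, because SDS inhibits PNGase F.

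Use two of your four portions now. Denature in 0.5% SDS and 40 mM DTT for 10 minutes at about 55 °C, since boiling can aggregate membrane proteins. Cool, then add reaction buffer, protease inhibitors and NP-40 to 1%. Split into three 20 µg reactions: 2 µL of fresh PNGase F for two hours, the same overnight, and an overnight mock without enzyme, all at 37 °C. Run them well down a 10% gel, beside any leftover original digest, and take a short exposure.

If the upper band collapses into the lower, you have your figure. If the ratio stays fixed, suspect another modification, such as phosphorylation or O-glycosylation, or proteolytic trimming, which is common in lysosomal proteins. Spend the remaining lysate on lambda phosphatase and on sialidase plus O-glycosidase, each combined with PNGase F. Do the phosphatase step before denaturing. If neither helps, compare fresh lysate with protease inhibitors to distinguish processing in the cell from clipping in the tube.

Even the current blot is fine for Thursday as a preliminary result, since losing the 45 kDa band supports glycosylation.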